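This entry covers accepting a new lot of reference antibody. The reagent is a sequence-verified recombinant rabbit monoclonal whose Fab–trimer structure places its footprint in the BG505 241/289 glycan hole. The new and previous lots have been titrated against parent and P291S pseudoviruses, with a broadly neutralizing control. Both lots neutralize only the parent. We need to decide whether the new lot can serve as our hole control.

1. Check what is in the tube. P291S escape is ambiguous for unmapped samples, because C3/V4 antibodies also lose activity. This reagent is one antibody with a structurally established footprint, so further mapping is unnecessary.
2. Confirm that the broadly neutralizing control worked on both viruses, which shows that the mutant stock can be neutralized.
3. Compare the two lots' parent IC50 values using the usual acceptance range, to detect lost potency.
4. If both checks pass, release the lot and record P291S escape as the expected behavior of a hole antibody.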